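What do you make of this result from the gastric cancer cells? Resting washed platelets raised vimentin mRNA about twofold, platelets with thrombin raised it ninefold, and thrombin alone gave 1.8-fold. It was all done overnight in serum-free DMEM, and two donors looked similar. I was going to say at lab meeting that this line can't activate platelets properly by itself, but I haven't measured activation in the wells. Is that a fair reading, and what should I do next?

It's a reasonable hypothesis, but it goes further than your data. At lab meeting I'd say, "Thrombin strongly enhances platelet-induced vimentin expression in two donors, and I'm testing whether that reflects platelet activation." The combination does exceed the roughly 3.6-fold you'd expect from multiplying the separate effects.

I see four explanations, in this order:

- The platelets are only partly activated without thrombin, but the medium may be responsible. Many tumour cells activate platelets by generating thrombin through tissue factor, and washed platelets in serum-free DMEM have almost no prothrombin to work with. Your line might do it perfectly well with plasma present.
- DMEM's 1.8 mM calcium is blunting the response, possibly by letting platelets activate before they reach the cells. Thrombin bypasses tumour-triggered activation, so it could mask this.
- Thrombin also acts on the cancer cells, probably through PAR1, and could sensitise them to platelet factors. The 1.8-fold rise on its own fits that.
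- The preparation is still dampened by prostacyclin, PGE1 or apyrase, if you use them, and only a strong agonist overcomes it. Resuspend without inhibitors and rest the platelets for 30 to 60 minutes.

The quickest test is to measure activation after 30 to 60 minutes in platelets alone, platelets with cells, and platelets with cells and thrombin. Run each with and without about 0.5 to 1% platelet-poor plasma, adding GPRP peptide to prevent clotting. P-selectin flow cytometry works, but activated platelets stick to the monolayer and escape sampling, so I'd also measure PF4 in the spun supernatant.

If cells trigger release only with plasma, and hirudin blocks it, the limitation was your medium. If release stays low even with plasma while thrombin works, your reading is supported. If platelets alone release more in DMEM than in their holding buffer, suspect premature activation. If release is high with cells but low without them, look at thrombin's action on the cancer cells.

For the next overnight run, add 0, 1, 1.5, 2 or 2.5 mM EGTA just before resting platelets, without plasma. It may not help every line, and above 3 mM it can abolish induction. Include buffer and TGF-β controls at each dose and check attachment. If only the platelet response rises, your line can respond without added thrombin.

Alongside that, preactivate platelets with thrombin and neutralise it with hirudin before adding them, including a matched thrombin and hirudin control. If the ninefold rise survives, platelet activation is sufficient. Add a third donor and a second marker such as SNAI2 before calling it EMT.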